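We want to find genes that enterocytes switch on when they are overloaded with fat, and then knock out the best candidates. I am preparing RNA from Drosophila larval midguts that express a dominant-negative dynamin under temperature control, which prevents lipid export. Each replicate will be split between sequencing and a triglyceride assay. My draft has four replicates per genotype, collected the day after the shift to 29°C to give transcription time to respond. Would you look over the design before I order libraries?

Your candidate list depends on sequencing guts that are actually overloaded, and next-day guts may not be. After dynamin is inhibited, large droplets fill much of the posterior midgut by 6 hours, yet by 24 hours they are strongly reduced. One untested explanation is that the cells eventually stop absorbing lipid. Your libraries could then describe poorly nourished cells.

Collect at roughly 6 hours instead. Grow the animals nearly to the target stage at 18°C, put them on prewarmed food, and offset the start of each replicate to match your dissection pace. Give driver-only larvae the same treatment, which also accounts for the heat response.

That window comes from images of second instars, so first check yours with Nile red at 0, 3, 6, 9, 12 and 24 hours. Pick the earliest loading comparable to lipophorin depletion. Order libraries only once sibling stains and triglyceride per polar lipid confirm retention.

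For slower transcriptional responses, add lipophorin knockdown, where retention lasts. Genes shared by both blocks are better knockout candidates, since dynamin affects much besides lipid.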